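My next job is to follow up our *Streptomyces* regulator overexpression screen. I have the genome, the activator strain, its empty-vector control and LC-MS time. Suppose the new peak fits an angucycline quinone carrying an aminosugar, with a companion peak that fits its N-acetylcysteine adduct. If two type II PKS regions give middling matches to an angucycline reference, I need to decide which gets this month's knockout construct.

My instinct is to take the higher score, but middling matches only give me a shortlist. A *Streptomyces* producer can come second on every core gene while its rival alone pulls up a structural relative's cluster among the top hits. Other labs' results are mixed, so I need evidence from this strain.

The activator strain and control, grown side by side, should give me producing and nonproducing cultures. I'll measure both ketosynthase transcripts by RT-qPCR. If just one climbs with the peak, it is the likely source.

The sugar is my first lead to try. I'll run characterized enzymes for it through tblastn against the whole genome, then look beside the best hits for a ketosynthase, chain length factor and acyl carrier protein. Finding them together would suggest that one cluster makes everything, with no need to borrow a backbone from the higher scorer.

I'll ignore the adduct. It likely reflects mycothiol detoxification, and those genes could even sit inside the wrong cluster.

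Unless expression points elsewhere, the construct targets the ketosynthase beside the sugar genes. I'll test for peak loss and rescue by complementation in the activator background.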